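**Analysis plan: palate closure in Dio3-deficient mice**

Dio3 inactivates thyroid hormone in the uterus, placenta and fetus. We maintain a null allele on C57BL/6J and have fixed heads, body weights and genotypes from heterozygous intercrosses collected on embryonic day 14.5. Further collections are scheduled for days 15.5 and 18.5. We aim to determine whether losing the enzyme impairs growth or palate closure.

**Controls.** Wild-type fetuses carried by heterozygous dams can themselves be delayed or malformed, so a littermate baseline could conceal the phenotype. At every age, including a repeat of day 14.5, we will breed intercrosses concurrently with wild-type × wild-type pairs from our colony, matched for age and parity.

**Groups.** We will distinguish nulls (N), heterozygotes, wild-type littermates (L) and offspring of wild-type pairs (W). L and W will never be pooled. Because Dio3 is imprinted, heterozygotes will be reported as having mixed parental origins.

**Estimates.** N − L measures the fetal genotype effect, L − W the shared effect of the cross, and N − W the total. Each age gets its own model containing cross, genotype, sex, litter size and a random litter effect. Dams are the replicates between crosses.

**Palates.** Sections will be scored blind and plotted against body weight. An open palate in a light fetus may close later, so day 18.5 will test persistence.

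**Limits.** A difference between L and W will not distinguish maternal, paternal and sibling influences, or prove altered hormone exposure.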